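**Taking numbers into a new system**

Plant biochemists take it for granted that vacuole membrane floats on light sucrose, as it does in familiar species. In Salicornia shoots it is denser, possibly from extra protein, and most would pass through the collecting layer.

Simulators similarly reuse a charge-shape adjustment fitted to small alcohols. In glucose it saps hydrogen bonding at each hydroxyl, and the errors add up. Both defaults describe only the class they were fitted to.

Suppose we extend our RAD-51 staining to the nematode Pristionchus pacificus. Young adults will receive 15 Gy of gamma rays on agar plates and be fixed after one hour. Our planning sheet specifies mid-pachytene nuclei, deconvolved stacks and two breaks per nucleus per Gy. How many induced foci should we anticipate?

The sheet's yield is another default from elsewhere, so its answer, 30, reflects its origins in mammalian cells and crossover markers. Like the sucrose layer, it may not suit this species, leaving us underdosed.

In C. elegans, induction at one hour can be threefold lower, about 0.7 foci per Gy, which suggests roughly ten here. The cause is unknown and laboratories' results are mixed, so test that guess.

1. Start from the C. elegans totals of about 12 foci at 10 Gy and 25 at 30 Gy.
2. Count at 0, 10, 20, 30 and 45 Gy, using at least six gonads each across two replicates.
3. Inspect positions along chromosomes, which change in C. elegans by 60 Gy.
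4. Interpolate the working dose and confirm it in another batch.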